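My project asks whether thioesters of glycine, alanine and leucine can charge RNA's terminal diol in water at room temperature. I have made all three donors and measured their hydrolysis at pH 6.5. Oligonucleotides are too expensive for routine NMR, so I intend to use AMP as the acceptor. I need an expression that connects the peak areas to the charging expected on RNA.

Start with what sets the peak areas. At early times, with donor in excess, the charged fraction is approximately k[thioester]t. A model thus predicts RNA charging only if its rate constant, k, resembles that of RNA's end.

That condition selects adenosine. RNA's last residue bears a singly charged phosphodiester, and k(diester) is comparable to k(nucleoside). By contrast, k(AMP) is much smaller, probably because extra charge makes the diol less acidic. AMP could make a useful donor look inactive. Leaving off the phosphate exposes the 5′-hydroxyl, but that adds very little reaction.

Next, count molecules. Each has one H1′, so the charged fraction equals the summed H1′ areas of the 2′-, 3′- and bis-esters divided by the total H1′ area.

Measure this for a day or more with 20 mM adenosine and 200 mM donor, amine unprotected, in 0.5–1 M MES at pH 6.5. Expect roughly 20–25% for a simple alanine thioester.

Findings differ among laboratories, so run AMP alongside and verify hits on a labelled RNA duplex.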